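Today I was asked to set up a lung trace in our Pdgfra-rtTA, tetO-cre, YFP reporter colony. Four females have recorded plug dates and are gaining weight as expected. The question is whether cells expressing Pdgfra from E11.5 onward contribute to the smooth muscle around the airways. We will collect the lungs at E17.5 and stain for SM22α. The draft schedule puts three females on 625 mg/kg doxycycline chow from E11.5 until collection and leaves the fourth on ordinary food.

My first consideration is how the drug reaches the cells. Maternal chow can fall short when labeling has to start at birth, because pups do not eat pellets and probably receive too little doxycycline by nursing. That is when they need their own injection. Here, the entire window closes at E17.5, while the embryos are still supplied through the placenta. Milk plays no part, and maternal chow is effective for prenatal induction.

I will go ahead with the schedule as drafted. I will change the food at E11.5, check that the females are eating, and keep it available until collection. Embryos of the same genotype from the untreated female will show me the background, which should amount to only occasional YFP cells.

For efficiency, I will count the share of PDGFRα-positive cells that express YFP. For fate, I will count the share of YFP cells that stain for SM22α and note whether they encircle airways. My description will make clear that labeling accumulated over the feeding period.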